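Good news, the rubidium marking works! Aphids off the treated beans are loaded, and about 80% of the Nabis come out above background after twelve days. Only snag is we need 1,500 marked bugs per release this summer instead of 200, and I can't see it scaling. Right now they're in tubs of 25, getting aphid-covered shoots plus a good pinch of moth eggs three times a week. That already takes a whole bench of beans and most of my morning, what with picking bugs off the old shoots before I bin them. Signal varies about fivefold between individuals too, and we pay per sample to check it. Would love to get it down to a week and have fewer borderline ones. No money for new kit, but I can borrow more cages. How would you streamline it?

I'd drop the moth eggs during marking. The Nabis are probably filling up on unmarked eggs, some more than others, which would explain both the slow uptake and much of the spread. Rear them on eggs, then offer only marked aphids for the week before release. Egg-fed bugs can largely wait out a couple of days of poorer prey, so alternating the foods or fasting them for a day may gain you little. Keep aphids in excess to limit cannibalism.

Try it first with three tubs each way, recording survival and daily aphid use, since Nabis may or may not show that lag. If they start slowly and mark weakly, switch to marked aphids two or three days earlier. Freeze five bugs per tub on days four and seven, and only pay for the day four samples if day seven looks good. Hold some on clean food for your recapture interval too, because rubidium fades once they stop taking it in.

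For handling, use ten to fifteen mesh cages of 100 to 150 similarly aged adults, with plenty of crumpled paper and a water wick. Stand whole infested pots inside and add fresh ones without removing the old, so you only collect once, by shaking everything over a deep tray. Start about 20% more bugs than you need. The paper refuges can go straight into the release boxes with the bugs aboard.

Aphid supply will be your limit. Even at seven days, you have over four times as many bug-days to feed, and each bug will eat more aphids without eggs, possibly several times more. Sow beans densely in trays each week, keep your current rubidium dose, and size the sowing from the pilot's last few days, once appetite has built up.

If that won't fit the bench, or survival drops on aphids alone, put rubidium chloride in the drinking wick and on the eggs, so everything they consume is marked. Around 1 to 2 g per litre is a reasonable starting point to test for signal and survival. If it works well, it could replace most of the beans.

For each release, test about thirty individuals drawn across the cages against your unmarked mean plus three standard deviations. Pooling is cheaper, but it would hide the borderline ones.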